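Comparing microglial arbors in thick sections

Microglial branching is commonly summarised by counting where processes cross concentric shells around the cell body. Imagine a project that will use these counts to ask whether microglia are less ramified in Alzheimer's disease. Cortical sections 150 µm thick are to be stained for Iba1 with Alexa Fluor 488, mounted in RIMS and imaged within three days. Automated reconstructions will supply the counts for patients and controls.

A reconstruction includes only processes that stand out from background. Although RIMS makes the section clearer, its iohexol dims xanthene dyes, among them Alexa Fluor 488. Thin tips may vanish while cell bodies remain convincing, making cells seem less branched. Adjusting the staining leaves this cause untouched.

Lower iohexol concentrations preserve more fluorescence. OPTIClear exploits this by obtaining part of its refractive index, 1.47–1.48, from other solutes. The remedy is partial, and the dye still requires stronger excitation than in buffer.

To make it, combine iohexol at 32% w/v, 2,2′-thiodiethanol at 25% w/v and N-methylglucamine at 20% w/v in water. Add hydrochloric acid until the pH is 7–8. Sections need no less than six hours in it at 37 °C and are imaged in the same liquid.

The essential step is a comparison on expendable stained sections. Acquire stacks in buffer, transfer the sections to RIMS or OPTIClear, and acquire them again with laser power, gain and pinhole unchanged. Divide the intensity of thin processes by that of nearby background, both near the surface and at the greatest depth to be reconstructed. Do this after equilibration and after three days. An early look alone can mislead, because freshly mounted human brain looks much the same in both media. Staining appears to last better in OPTIClear over three days, but this rests on appearance, and more than iohexol content may be involved. Simply reducing the iohexol in RIMS might not achieve the same thing.

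Should both media prove too dim, test a non-xanthene label such as Alexa Fluor 647 in the same way, since it too may be affected. An iodine-free medium is the next resort. Hold sections awaiting study in PBS: the size of the benefit is unknown, but staining does fade in OPTIClear.

Once signal is sufficient, use one medium for patients and controls alike. Select OPTIClear if it gives fine processes better signal over background, and continue with RIMS if that performs equally well.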